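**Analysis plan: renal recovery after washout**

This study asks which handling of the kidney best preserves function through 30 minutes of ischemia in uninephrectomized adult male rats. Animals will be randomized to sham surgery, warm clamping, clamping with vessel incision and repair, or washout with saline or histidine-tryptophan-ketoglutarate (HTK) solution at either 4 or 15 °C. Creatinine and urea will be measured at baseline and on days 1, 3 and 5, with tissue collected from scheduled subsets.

Washout groups will not be pooled as "cold-protected", because averaging across fluids could hide harm from saline. We expect warm clamping to cause mild, resolving injury and cold saline to cause greater injury persisting through day 5. Because previous findings are limited and inconsistent across laboratories, we will check this with two-sided tests.

The primary contrast is day 1 creatinine after 4 °C saline versus warm clamping. A pilot will estimate the difference, d, and standard deviation, s. Each group will contain about 16(s/d)² + 1 rats for 80% power at α = 0.05, plus allowances for losses and tissue collection.

Among washout groups, we will model fluid, temperature and their interaction. We anticipate similar harm from saline at both temperatures and less with HTK, especially at 4 °C. We will not assume that HTK outperforms no washout.

Comparing saline with the repair-only group will separate flushing from surgical injury. Blinded necrosis scores on days 3 and 5 will assess persistence. Before interpreting results, we will verify normal shams and recovery in clamp-only rats by day 3.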